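When a control leaves out an entire additive, general effects of that additive pass for specific ones.

Consider a transporter rebuilt into negatively charged vesicles in low salt. Uptake stops without calcium and returns with it, suggesting regulation. Yet magnesium works equally well, and calcium restores uptake even when the transporter lacks its calcium sensor. The membranes probably just need divalent ions, which the control failed to supply.

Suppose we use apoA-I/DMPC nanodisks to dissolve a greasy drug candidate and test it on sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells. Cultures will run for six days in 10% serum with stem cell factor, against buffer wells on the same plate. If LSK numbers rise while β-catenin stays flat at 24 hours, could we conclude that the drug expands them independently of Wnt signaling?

We could not, because the wells differ in more than the ingredient under test, and any accompanying material may move the readout. Calcium brought charge along with its identity, and our drug brings lipid and protein. We risk pursuing an inactive compound. Unlike magnesium, our stand-in needs no substitute chemistry, since we can simply omit the drug.

Empty disks can produce this very pattern, with more total cells, more LSK cells and no detectable β-catenin stabilization. The evidence is limited and the cause unknown. Reports that HDL restrains progenitors in animals or LDL-stimulated cultures do not predict what disks do alone.

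1. Run buffer, empty disks and drug-loaded disks together.
2. Match lipid composition, lipid and apoA-I doses, residual detergent and feeding.
3. Report total viable cells and that count multiplied by the LSK fraction.
4. Credit the drug only with the gain over empty disks, paired across independent experiments.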